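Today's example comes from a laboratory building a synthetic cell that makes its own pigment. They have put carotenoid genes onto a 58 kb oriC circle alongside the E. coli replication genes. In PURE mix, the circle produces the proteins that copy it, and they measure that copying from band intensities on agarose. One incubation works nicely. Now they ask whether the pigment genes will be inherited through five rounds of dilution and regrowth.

Consider what simple repetition allows. A circle that loses the pigment genes but keeps its origin is copied sooner, using everybody else's proteins. You might conclude that collapse is certain unless we isolate the circles in droplets.

But where did that shorter circle come from? If the stock was clean, it had to be made in the reaction, probably when a large circle broke and was religated. Make that event rare enough and a short series can survive with all its proteins shared.

So try crowding first. Put dextran 200,000 at 8% weight per volume on both sides of the dialysis membrane, every time. Measure the full-length supercoiled product, divide by the input, and dilute by that number into fresh mix. Carry a series without dextran alongside for three rounds or more, because the two may initially look alike. With dextran, you expect the last lane to resemble the first.

The mechanism is still a hypothesis, and support extends only to a few dozen doublings at most. This cargo needs its own test, including final sequencing, since gels miss rare deletions.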